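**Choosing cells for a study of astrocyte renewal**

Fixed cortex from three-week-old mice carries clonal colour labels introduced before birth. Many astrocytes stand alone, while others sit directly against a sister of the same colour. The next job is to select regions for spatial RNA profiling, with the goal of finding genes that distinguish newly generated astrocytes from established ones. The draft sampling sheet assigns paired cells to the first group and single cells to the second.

Select newly generated cells by a timed EdU label, and move collection into the first postnatal week if positive cells are too scarce. Compare groups within the same age.

**Cause of the problem:** Dispersal slows along with division, and some sisters apparently never part. About a fifth of labelled astrocytes therefore remain paired at three weeks, much as on days 4 and 7, with hardly any still dividing. The draft would mostly compare two sets of established cells.

**Checks before profiling:** Identify sisters by a shared rare colour (under 2% frequency), and call them paired below one nuclear diameter, roughly 6 µm in three dimensions. Stain spare sections for Ki67, expecting nearly all three-week pairs to be negative. This shows that they are not cycling but does not date their birth. In first-week tissue, compare depths as well. Close pairs should span the cortex, while EdU-positive pairs favour upper layers.

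**Limit:** Long-term pairing is inferred from fixed samples, so confirm birth timing with EdU before calling any expression profile a signature of new cells.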